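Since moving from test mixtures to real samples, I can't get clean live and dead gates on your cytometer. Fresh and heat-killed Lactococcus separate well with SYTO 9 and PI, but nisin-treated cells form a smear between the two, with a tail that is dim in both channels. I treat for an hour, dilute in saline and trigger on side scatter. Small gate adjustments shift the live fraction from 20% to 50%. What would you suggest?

The smear is probably real. Nisin permeabilises cells to varying degrees, whereas heat makes them uniformly leaky, so there may be no natural boundary to find. The dim tail is more likely debris, background or lysing cells, and I'd deal with that first because it distorts your denominator.

Run stained saline and a stained, cell-free nisin sample at your usual settings, since some nisin preparations contain milk solids. If the tail appears there, filter the saline and spin down the nisin stock. Then trigger on green or red fluorescence, if your software allows both, checking that killed cells are retained. Otherwise, keep side scatter and exclude double negatives using the blanks. If the tail appears only with treated cells, report it separately and check cells per microlitre, with counting beads if needed, to reveal losses through lysis. Keep such a tail in the total but out of the live gate, since cells emptied of nucleic acids give PI nothing to bind yet may keep a green SYTO 9 rim. This may not hold for Lactococcus, so if the tail is large, check for hollow green rings, ideally by structured illumination microscopy.

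Next, standardise the timing, because dilution doesn't remove bound nisin and damage can continue in the queue. Stagger the treatments, wash once, dilute to about a million cells per ml, stain for 15 minutes in the dark and run at low flow. Reread one tube 15 minutes later to check for drift. Set compensation with single stains, and titrate the dyes on nisin-treated cells, starting near 5 µM SYTO 9 and 30 µM PI. Cells given a high nisin dose will be a better dead control than heated ones.

On the red versus green plot, draw diagonal gates around the untreated and high-dose controls, call everything between them intermediate, and apply those gates unchanged throughout. Report all three fractions, along with how much a small gate shift changes them.

Finally, plate a nisin dose series alongside to see how intact counts relate to colonies. If they disagree or the gates remain unstable, use plate counts for survival and the median red/green ratio as a measure of damage that needs no live/dead boundary.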